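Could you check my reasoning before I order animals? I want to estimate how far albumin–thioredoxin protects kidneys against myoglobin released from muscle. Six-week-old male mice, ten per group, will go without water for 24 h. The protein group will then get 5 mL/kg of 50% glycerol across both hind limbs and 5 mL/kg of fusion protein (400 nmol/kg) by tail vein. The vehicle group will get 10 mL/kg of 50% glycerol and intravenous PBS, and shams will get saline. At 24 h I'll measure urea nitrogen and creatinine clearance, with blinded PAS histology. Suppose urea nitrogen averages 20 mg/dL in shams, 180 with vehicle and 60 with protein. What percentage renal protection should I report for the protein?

I start with the arithmetic: the protein appears to remove 120 of the 160 mg/dL rise above sham, or 75%. That measures protection only if both groups receive the same insult, but your protein group gets 5 mL/kg of glycerol and your vehicle group gets 10. Could that alone explain the gap? Glycerol dose governs muscle destruction, myoglobin release and fluid loss into the limbs, and urea nitrogen rises steeply once renal reserve is exhausted. Halving the dose could plausibly give 60 rather than 180 with an inactive protein. Clearance and histology would share that bias.

I also wonder whether the protein could lessen the muscle injury itself, since it is an antioxidant given alongside glycerol. It would have to cut myoglobin release substantially to matter. Hypertonic glycerol damages muscle directly and rapidly, so I expect this effect to be small beside a twofold dose difference. Plasma creatine kinase and myoglobin in the first few hours would check it.

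I wouldn't report any percentage from this design, because the 75% cannot be attributed to the protein. Before ordering, check whether the 5 mL/kg intravenous volume was accidentally copied into the glycerol dose. Give both injured groups the same glycerol dose, for example 10 mL/kg, followed by 5 mL/kg of protein or PBS at the same time point. If those matched groups gave your numbers, with similar muscle injury markers, you could report a 75% reduction in the urea nitrogen rise, supported by clearance and histology.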